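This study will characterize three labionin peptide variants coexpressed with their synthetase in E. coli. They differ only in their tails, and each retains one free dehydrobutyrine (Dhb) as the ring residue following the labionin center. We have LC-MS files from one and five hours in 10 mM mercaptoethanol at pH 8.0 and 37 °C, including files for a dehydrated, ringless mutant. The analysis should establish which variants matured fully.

Maturation will be judged from iodoacetamide resistance, suppressed ring fragmentation and labionin detection in derivatized hydrolysates. Counting thiol adducts as leftover dehydroalanine could reject good variants, because forming labionin can itself make the neighboring Dhb reactive.

For each file, we will compute the labeled fraction f and k = −ln(1 − f)/t. A single adduct forming at a consistent few tenths per hour, with a nearly inert mutant, will support Dhb activation in verified variants. That benchmark derives from only one scaffold, so each variant will receive its own estimate.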